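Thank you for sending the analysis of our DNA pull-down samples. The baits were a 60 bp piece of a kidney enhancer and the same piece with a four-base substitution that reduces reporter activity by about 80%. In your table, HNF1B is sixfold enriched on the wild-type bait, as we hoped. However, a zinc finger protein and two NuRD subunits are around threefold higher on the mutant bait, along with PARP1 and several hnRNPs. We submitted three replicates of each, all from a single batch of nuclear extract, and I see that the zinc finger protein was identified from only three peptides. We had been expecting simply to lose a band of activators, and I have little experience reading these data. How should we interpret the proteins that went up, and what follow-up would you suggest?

The loss of HNF1B remains the best explanation for your reporter result. The zinc finger protein and NuRD are worth following up, though, because the substitution may have created a repressor site, or exposed one that HNF1B normally covers.

Three peptides can give a sound identification if they are unique to that protein, but the threefold estimate is less secure. Check that it holds in each replicate and does not depend on imputed values. A single extract also shows only technical reproducibility. PARP1 and hnRNPs commonly bind DNA ends and single-stranded DNA, so I would set them aside, while checking that both baits were equally annealed and loaded.

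I suggest the following, in order:

- Scan both sequences for motifs, including across the edges of the substitution.
- Test two or three different substitutions that destroy the HNF1B site without creating new motifs. If all reduce reporter activity by about 80%, losing the site is sufficient, though HNF1B could be either activating or keeping a repressor off. If the original is clearly worse, it probably adds repression.
- Repeat the pull-down with two fresh extracts and the new baits, blotting for HNF1B, the zinc finger protein and a NuRD subunit. Binding only to the original mutant suggests a created site, whereas binding to all mutants suggests competition with HNF1B.
- If the enrichment holds, knock down the zinc finger protein and look for recovery of the mutant reporter.
- If they seem to compete, mutate the zinc finger protein's likely site, both alone and together with the HNF1B site. If this does little alone but restores activity in the double mutant, the HNF1B site works at least partly by blocking repression.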